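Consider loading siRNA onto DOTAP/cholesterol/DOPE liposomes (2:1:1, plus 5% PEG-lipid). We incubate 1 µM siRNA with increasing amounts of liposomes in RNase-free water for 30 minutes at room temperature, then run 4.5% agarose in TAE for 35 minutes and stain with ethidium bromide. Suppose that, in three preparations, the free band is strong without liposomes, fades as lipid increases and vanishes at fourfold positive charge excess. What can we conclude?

If this result were to mislead you, the weak step would be treating an absent band as bound RNA. The lane without liposomes shows that the siRNA survives the water, incubation and gel, but it cannot reveal a nuclease brought in with the liposomes, which would also remove more RNA as lipid increased. That contaminant would have to destroy essentially all of a fairly resistant duplex in 30 minutes at room temperature, and do so at the same lipid dose in three preparations. With clean lipids and RNase-free water, that is unlikely. There is also no washing or separation step in which to lose the RNA. By contrast, roughly 40 µM of RNA phosphate meeting roughly 160 µM DOTAP in low salt should bind strongly, and 5% PEG-lipid will not prevent it.

The other blind spot is staining, because lipid-bound RNA takes up ethidium poorly and the wells may look empty even when they hold the complexes. That effect is itself a consequence of binding, however. Free RNA migrates away from the cationic liposomes and stains normally, so only an amount below the detection limit would be missed, probably a small fraction of your strong starting band.

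You can conclude that the liposomes bind the siRNA, and that at a 4:1 positive-to-negative charge ratio essentially all of it is complexed under these conditions. That is the lowest tested ratio with no detectable free RNA and a sensible starting point for formulation. The gel does not distinguish surface binding from encapsulation, or establish serum stability or delivery. Releasing the band with heparin or detergent would directly confirm that the RNA is intact, but the binding interpretation is sound as it stands.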